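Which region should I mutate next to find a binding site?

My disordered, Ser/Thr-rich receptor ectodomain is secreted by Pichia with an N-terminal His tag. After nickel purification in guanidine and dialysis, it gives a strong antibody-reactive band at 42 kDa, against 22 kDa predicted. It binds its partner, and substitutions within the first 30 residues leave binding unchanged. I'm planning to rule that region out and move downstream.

A disordered protein secreted by yeast can lose a large piece and still run far above its predicted mass, because O-mannosylation slows what remains. If cleavage removed your first 30 residues, your mutant and wild-type preparations could contain the same fragment, and equal binding would say nothing about those substitutions.

You might expect nickel to select molecules that retain the tagged end. However, tagless fragments can copurify even in guanidine. Clustered native histidines are the probable cause, although support is limited, so check your own material.

Have the major wild-type and mutant bands sequenced by Edman degradation, and ask the facility to watch for mixed starts. Compare those starts with your mutation positions. Also run anti-His and anti-target blots side by side. If the tag appears only on a small piece, your main band has probably lost its N-terminus. Stain a gel too, because small pieces can escape blotting.

Confirm the other end with a C-terminal tag before designing downstream mutants. Interpret a substitution only after showing that the assayed protein contains it.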